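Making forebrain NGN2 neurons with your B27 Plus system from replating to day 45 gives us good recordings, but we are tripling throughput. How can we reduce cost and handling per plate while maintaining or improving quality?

I would keep B27 Plus except for the first week, and save through smaller volumes, fewer feeds and batched cell production.

- Replate in standard Neurobasal with vitamin A-free B27, then switch to Plus after seven days. Immediate Plus can push young neurons toward a posterior identity, possibly through retinoids, even though they fire well. Check FOXG1, TBR1 and HOXA1 at two weeks against your current schedule. Forebrain identity also needs patterning, best done for four to six days before doxycycline.
- Bank large batches at your usual replating stage. Freeze single-run aliquots and qualify one vial per batch for viability, identity and activity. Thawing directly into assay plates with overnight ROCK inhibitor usually saves the most labor.
- Move to half changes twice weekly after the first week. Dense cultures may need a third feed late on if the medium yellows or firing dips between feeds.
- Use smaller wells if your recorder allows it. Typical volumes are 150 to 200 µL for 96-well plates and 300 to 400 µL for 48-well plates. Fill the humidity reservoirs to limit evaporation.
- Trim the additives. If you use BDNF, GDNF or NT-3, try 10 ng/mL, then test withdrawal after week two or three, especially if you have astrocytes.
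- Prepare one week's medium at a time, warm only what you need, and feed with an electronic multichannel or 96-channel pipette at low speed.
- Request bulk pricing and reserve one tested supplement lot.

If you want better recordings, the first addition I would try is banked astrocytes, at about one per four neurons, if you don't already use them. They improve synapse formation and attachment, and may let you finish earlier. A gradual switch to BrainPhys with a suitable supplement from days 10 to 14 is worthwhile when physiological activity matters most, but its lower glucose can mean more feeding. Standard B27 throughout is cheaper, although poorer survival can erase the saving.

Before scaling, compare your current protocol with delayed Plus, alone and with reduced feeding, reduced growth factors or both, using six wells each across two batches. Record about 24 hours after feeding on days 28, 35 and 45, and choose on identity and cost per usable well. If day 35 gives equivalent bursting and drug responses, stop there.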